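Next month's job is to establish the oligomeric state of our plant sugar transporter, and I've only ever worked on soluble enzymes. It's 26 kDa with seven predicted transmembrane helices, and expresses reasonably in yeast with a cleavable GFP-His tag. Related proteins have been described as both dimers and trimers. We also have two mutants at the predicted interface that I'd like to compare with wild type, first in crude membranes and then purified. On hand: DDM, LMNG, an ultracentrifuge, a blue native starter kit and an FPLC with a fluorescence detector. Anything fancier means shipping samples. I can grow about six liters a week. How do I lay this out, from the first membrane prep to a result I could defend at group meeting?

I'd use fluorescence size exclusion chromatography (FSEC) to compare constructs, then crosslinking to count subunits. Bound detergent and lipid inflate apparent sizes on both columns and blue native gels, so neither alone distinguishes monomer, dimer and trimer.

In week one, grow a liter of each construct, break the cells with protease inhibitors, clear debris and pellet membranes at 100,000 g for an hour. Solubilize at about 3 mg/mL protein in 1% DDM or LMNG for an hour at 4°C, ultracentrifuge again, and run FSEC on a Superdex 200 type column alongside blue native. Compare at matched GFP signal, diluting with identically prepared empty-vector extract to keep detergent and lipid equal.

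In week two, scale up wild type in whichever detergent gives the sharpest peak. Purify on nickel, cleave the GFP, which can itself dimerize, and run size exclusion in 0.03% DDM or 0.005% LMNG. Purify the mutants in week three.

Losing lipid during purification can make a small transporter run lower on blue native without losing subunits. This varies with the protein and conditions, so check by saving some purified, uncleaved protein and spiking it into empty-vector extract. Run that beside the crude sample before interpreting any shift.

In week four, titrate glutaraldehyde from about 0.01 to 0.1% in HEPES buffer and run SDS-PAGE without boiling. Look for a ladder that stops at two or three subunits, persists on dilution and weakens in the mutants. Repeat in membranes and with an independent prep. Mutants eluting in the void are probably misfolded and say little about the interface.

Agreement across these methods is defensible at group meeting. If they disagree, ship cleaved protein for SEC-MALS with protein-detergent conjugate analysis.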